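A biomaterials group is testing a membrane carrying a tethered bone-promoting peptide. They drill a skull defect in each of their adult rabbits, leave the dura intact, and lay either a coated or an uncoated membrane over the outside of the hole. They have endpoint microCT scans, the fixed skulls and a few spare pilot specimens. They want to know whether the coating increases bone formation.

Begin with where the scanned mineral comes from. Some is original skull. The rest grew on the outer surface, from the cut edge, or along the dura. A peptide tethered outside the skull may influence only one or two of these sites.

Let each site supply a share s of control new bone, and let treatment increase its output by a fraction g. Because the amounts add:

Overall fractional gain = s(outer)g(outer) + s(edge)g(edge) + s(dural)g(dural).

If old bone makes up a fraction q of the control measurement, the scan registers that gain multiplied by (1 − q). Suppose the outer surface supplies a fifth of new bone and alone responds, increasing by half. New bone rises by 10%, and with q = 0.6, scanned volume rises by just 4%. Restricting the scan to the hole would discard surrounding surface bone that the membrane touches.

The sites must therefore be measured before they are added together.

1. Establish which tissues contact the membrane in pilot sections. Declare new bone there the primary outcome, with the unreached site as an internal comparison.
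2. Decalcify with both surfaces preserved, section sagittally through the center, and stain with hematoxylin and eosin.
3. Fix a flanking length that covers the surface growth seen in the pilots.
4. Distinguish new from old bone by the cement line, staining and collagen alignment.
5. Trace new bone above the old outer cortex, beyond the cut edge and beneath the old inner cortex. Average each area per rabbit.
6. Compare membranes within each site, and check that gains follow contact. Report total new bone and microCT as secondary outcomes.

The dural surface supplies roughly three fifths of new bone in small adult mouse parietal defects, but rabbits may differ. Calculate their shares from the uncoated controls.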